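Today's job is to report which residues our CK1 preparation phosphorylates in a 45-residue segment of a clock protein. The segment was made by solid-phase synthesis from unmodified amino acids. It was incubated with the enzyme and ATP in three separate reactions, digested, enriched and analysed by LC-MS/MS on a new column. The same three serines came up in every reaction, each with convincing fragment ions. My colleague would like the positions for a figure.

Could these phosphates have another source? Substrate purified from bacteria can carry phosphate or stray kinases, giving intermittent sites without added enzyme. Labs differ in how much they see, so with such material I would check by running replicated substrate-plus-ATP controls and requiring a reproducible rise above them.

This segment, however, was chemically synthesised from unmodified residues. It never met a host cell, so that concern does not apply. I will check localisation and coverage as usual and report the three serines as phosphorylated by our CK1 preparation in vitro.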